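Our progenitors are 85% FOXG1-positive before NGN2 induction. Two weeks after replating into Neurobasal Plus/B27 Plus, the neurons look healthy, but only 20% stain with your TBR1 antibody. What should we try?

My best bet is the replating medium. Newly induced neurons still respond to regional cues, and going straight into Neurobasal Plus/B27 Plus can push them toward a posterior identity and lower TBR1, even after good forebrain patterning. Retinoids in the supplement may be responsible, but that's unproven.

I'd work in this order.

1. Replate into standard Neurobasal with B27 without vitamin A, switching to Plus after seven days to support maturation. Keep sister wells on your current schedule and compare TBR1 staining and HOXA1 qPCR at two weeks. More TBR1 and less HOXA1 with the delay would confirm the cause.
2. Meanwhile, stain a positive control, such as a proven cortical culture or embryonic mouse cortex if the antibody recognises mouse. Start with 4% PFA for 10 to 15 minutes for cultures, 0.2% Triton and primary overnight at 4°C, trying the datasheet dilution and twofold either side. A bright control and distinct positive and negative neurons point to biology. If everything is faint, try a fresh secondary, citrate retrieval or an independent antibody. TBR1 qPCR against a positive culture gives you an antibody-independent check.
3. Check the progenitors for PAX6, EMX1 and NKX2.1, since FOXG1 marks ventral as well as dorsal forebrain. Low dorsal markers or substantial NKX2.1 suggest ventral drift. Try 1 µM cyclopamine during patterning, and review WNT inhibition, since prolonged exposure can favour ventral fates.
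4. If they're dorsal, stain the neurons for CTIP2, BRN2, SATB2 and peripherin. NGN2 often gives mixed populations, including peripheral-like cells, and BRN2 alone doesn't establish cortical identity. Try inducing younger progenitors, since TBR1 neurons are born early, and compare four days of dox with your current schedule.
5. Score TBR1 within MAP2-positive cells at 3, 7 and 14 days after replating, with Ki67 alongside. This separates lost expression from dilution by dividing progenitors. For the latter, tighten selection or give 10 µM DAPT for the first few days.

If you need mostly deep-layer neurons and these changes don't help, use dual SMAD differentiation without NGN2, allowing several extra weeks. If you just need excitatory forebrain neurons, retained FOXG1, low HOXA1 and good VGLUT1 staining may be enough.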